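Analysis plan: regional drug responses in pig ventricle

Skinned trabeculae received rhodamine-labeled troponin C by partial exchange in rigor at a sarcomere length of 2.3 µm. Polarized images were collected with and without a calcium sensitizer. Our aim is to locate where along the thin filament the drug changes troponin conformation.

We expect brighter I-bands, because rigor exchange favors sites outside overlap, probably through easier access. Brightness therefore cannot be read as activation. We will fit regional label densities, ρ, to total intensity, including the measured blur (PSF). Conformation will come from the intensity-normalized orientation parameter P2, fitted as observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution. Findings vary between labs and may not transfer to heart, so we will compare against uniform labeling and check that relaxed, drug-free P2 is flat.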